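A peptide engineer would naturally assume that tags accepted by one ring-forming enzyme will suit the next. Yet I read that a FLAG-tagged peptide which NisBC cyclises can stay open with ProcM, even with the correct leader sequence. The more neutral HA tag restores the reaction, so FLAG's charge is possibly responsible. My takeaway is that machinery encounters the whole construct, and tolerance belongs to one particular combination.

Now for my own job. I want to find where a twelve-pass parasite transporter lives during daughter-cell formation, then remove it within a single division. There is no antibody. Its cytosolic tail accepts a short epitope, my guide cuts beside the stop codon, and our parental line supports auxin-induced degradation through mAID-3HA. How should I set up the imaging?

The sorting machinery will meet my transporter with its attachment, just as ProcM meets the tagged peptide. There the enzyme changes and here the tag does, but either way I would be carrying a tolerance over to an untested pairing. My failure would also be harder to spot, since I would get a convincing picture, perhaps of the Golgi, and name the wrong organelle.

That direction comes from experience with just one transporter, and bulk isn't the proven cause. Still, mAID-3HA can misplace most of the protein at a terminus where small tags work, with growth unaffected.

So I'll build a 3HA-only knock-in beside the degron one, keeping parent, guide, arms, linker and untranslated region identical. The small tag will supply the location, stage by stage. Before adding auxin, I'll compare the fraction of each line's signal in the endoplasmic reticulum, Golgi and destination. If they disagree, I'll provisionally trust the small tag, and keep the degron for depletion only if the line behaves normally untreated, loses the protein efficiently and is rescued by a degron-free copy.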